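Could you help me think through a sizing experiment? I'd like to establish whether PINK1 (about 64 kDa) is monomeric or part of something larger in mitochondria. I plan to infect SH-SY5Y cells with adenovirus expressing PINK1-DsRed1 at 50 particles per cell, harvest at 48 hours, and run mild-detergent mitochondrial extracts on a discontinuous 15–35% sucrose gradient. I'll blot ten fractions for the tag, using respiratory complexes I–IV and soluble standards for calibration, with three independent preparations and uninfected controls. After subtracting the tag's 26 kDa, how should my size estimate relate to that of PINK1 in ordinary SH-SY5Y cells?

Subtracting 26 kDa assumes that the tag adds only its own mass, but DsRed1 is an obligate tetramer. Each fusion chain is about 90 kDa, so even if PINK1 binds nothing, the tag can assemble it into a particle of roughly 360 kDa. That would sediment broadly between complex IV and dimeric complex III, and your subtraction would leave about 330 kDa, mimicking a substantial complex.

Overexpression could add aggregation or abnormal partners, and DsRed1 itself tends to aggregate. Three preparations would reproduce these artifacts, while uninfected controls would only check antibody specificity. Nor can you simply divide by four, because forced clustering may change what PINK1 binds.

I would blot for endogenous PINK1 with a knockdown-validated antibody or, if it is too scarce, use a small tag such as Flag at the lowest detectable expression.

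With the present construct, expect an inflated estimate of several hundred kDa or more even if native PINK1 is monomeric, so it won't establish the size in ordinary cells.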